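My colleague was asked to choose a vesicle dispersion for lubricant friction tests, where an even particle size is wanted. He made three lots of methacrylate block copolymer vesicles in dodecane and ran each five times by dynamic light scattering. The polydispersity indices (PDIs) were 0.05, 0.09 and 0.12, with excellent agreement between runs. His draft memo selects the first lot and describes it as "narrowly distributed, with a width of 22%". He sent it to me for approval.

I would hold back both the selection and the 22%, which is simply √0.05. PDI reflects a faint curvature in an intensity-weighted signal, responds strongly to aggregates and says nothing about shape. A lot below 0.1 can be broad, and his last-placed lot could be the best. Five matching runs demonstrate only precision.

All three lots should go for transmission electron microscopy, since small spheres can hide from scattering measurements. He should then collect small-angle X-ray scattering at roughly 1% w/w, with a dodecane background, down to q below π/R, where R is the mid-membrane radius. Several fringes would point to a tight distribution.

To quantify it, he should fit a vesicle model with independent Gaussian spreads in radius and wall thickness. The stabilizer's radius of gyration should be held at √(contour length × Kuhn length/6), and instrumental smearing included because it also weakens fringes. The lowest σR/R among the purely vesicular lots wins. Around 15% is relatively narrow and around 30% is broad, although these guides rest on limited evidence.

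Meanwhile, the memo should list z-averages and PDIs and say that uniformity is unestablished.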